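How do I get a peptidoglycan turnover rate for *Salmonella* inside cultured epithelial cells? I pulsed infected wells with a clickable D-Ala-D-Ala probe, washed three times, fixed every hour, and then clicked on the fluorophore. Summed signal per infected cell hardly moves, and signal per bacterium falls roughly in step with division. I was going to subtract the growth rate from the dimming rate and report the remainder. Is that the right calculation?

That subtraction would give you almost zero turnover even if the wall were being replaced rapidly. Free or precursor-bound probe can survive washing and keep feeding synthesis. Total label obeys dL/dt = I − kL, so continuing input I can hold it near I/k while division dims each bacterium. You need to stop that input.

First, find a fast, reversible inhibitor and show that it prevents labeling when given together with the probe. Everything else depends on this check. The MreB inhibitors MP265 (125 µM) and A22 (75 µM, more toxic) work in *Chlamydia*, but *Salmonella* can build septa without MreB, so you may need another blocker. Do not substitute β-lactams, which permit incorporation, or D-cycloserine, which increases it by depleting the native dipeptide.

Next, pulse, wash, and divide your wells among inhibitor, vehicle, and excess unlabeled D-Ala-D-Ala. The competitor alone may leave most relabeling intact. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly.

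In extra wells, wash out the inhibitor after one hour and fix after 30 and 60 minutes in probe-free medium. Reappearing label shows that the bacteria are active and have a reservoir, although it cannot distinguish stored probe from recycled label. Stronger recovery with D-cycloserine supports that interpretation.

Then measure background-subtracted integrated fluorescence per infected cell and fit the inhibitor series to L(t) = A·exp(−kt) + C, where A is the decaying signal and C is the plateau. The half-life is ln(2)/k. Rule out lysis and cell loss with a bacterial counterstain and a viability assay, and repeat with a second inhibitor. Describe k as label loss during synthesis arrest, since arrest could change degradation.

The error can be around tenfold, but the evidence comes from *Chlamydia*, with its narrow, dynamic ring. Your organism has a full sacculus and may really be slow. If label persists under a verified block, you can say so, and if blocked and ordinary chases agree, your original design is adequate.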